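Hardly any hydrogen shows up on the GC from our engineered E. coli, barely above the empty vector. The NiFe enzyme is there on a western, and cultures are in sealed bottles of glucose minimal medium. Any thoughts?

My best bet is that the enzyme is made but not matured, since a western also detects inactive protein. The quickest way to narrow it down is an anaerobic assay on lysate with about 1 mM methyl viologen and 10 mM fresh dithionite near pH 7, in a sealed vial sampled by GC. Include the empty vector and a positive control, such as anaerobically grown wild-type K-12. Little activity points to the first two causes below, while good activity points to the last two.

1. The active site may be incomplete. Minimal medium often lacks metals, so add about 25 µM NiCl2 and 100 µM ferric ammonium citrate. Coexpress the enzyme's own hyp genes and protease, as the host's proteases rarely process foreign large subunits. An uncleaved large subunit supports this diagnosis, if yours is normally processed. BL21 takes up nickel poorly, but with the enzyme's own HypA and HypB, 1 µM can suffice and more can lower activity, while other systems gain up to 100 µM. The best dose varies between labs, so in that host compare 1, 25 and 100 µM yourself.
2. The protein may be insoluble or missing its small subunit. Blot soluble and pellet fractions, and try weaker induction at 18 to 25 °C.
3. Electrons may not be reaching it. Many NiFe enzymes favour uptake, and NADH supports only low hydrogen pressures. A ferredoxin-dependent enzyme usually needs its ferredoxin and a pyruvate:ferredoxin oxidoreductase coexpressed.
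4. Conditions in the bottle may be limiting. Sealing traps air, so flush with nitrogen or argon, use butyl stoppers and leave generous headspace. Check the final pH too, and strengthen the buffer if it falls below about 6.

Consider the host background as well. K-12 makes hydrogen from formate and consumes it through its uptake hydrogenases, either of which can mask your enzyme, so a strain lacking hyaB, hybC and hycE gives a much clearer result.

Next time, I'd run cultures with and without metals, all flushed and gently induced, and assay both headspace and lysate. Inject a known amount of hydrogen into a cell-free bottle alongside them to check for leaks and confirm the GC response.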